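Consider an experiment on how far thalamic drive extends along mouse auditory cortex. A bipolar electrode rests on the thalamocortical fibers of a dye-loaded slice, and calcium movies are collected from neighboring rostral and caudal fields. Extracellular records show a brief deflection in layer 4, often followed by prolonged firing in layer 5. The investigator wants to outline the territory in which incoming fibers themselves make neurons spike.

The prolonged firing is an UP state, whose recurrent activity inflates the apparent territory. Reducing the stimulus introduces the opposite error: UP states often have a lower current threshold than short-latency spikes, so avoiding them sacrifices directly driven cells. Since this relationship rests on sparse evidence, measure both thresholds in your preparation.

1. In normal ACSF, increase a four-pulse, 40 Hz train until successive trials evoke UP states. Usually 50–100 μA suffices, but each slice needs calibration.
2. Perfuse ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂, with no phosphate or sulfate.
3. Verify that the same current now yields an unchanged early field potential and no UP states. If bursts remain, repeat both conditions with less current.
4. Map each field in this bath, averaging at least nine burst-free trials. Responders exceed three baseline standard deviations in ΔF/F over approximately 130 ms.
5. Demonstrate recovery after washout, then apply CNQX plus APV to reveal antidromic cells.

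The outline remains approximate. High divalents can silence true targets, and surviving responses need patch recordings to establish monosynaptic timing.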